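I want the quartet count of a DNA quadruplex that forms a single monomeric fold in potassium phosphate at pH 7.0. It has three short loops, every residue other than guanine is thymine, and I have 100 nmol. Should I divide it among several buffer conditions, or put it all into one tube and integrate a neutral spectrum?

Counting from one spectrum assumes that every proton shows up, which can fail when a nearby group shuttles between charge states and broadens its neighbours. In some quadruplexes, stacked loop C•C pairs probably do just this near neutral pH, concealing four iminos so that four quartets pass for three.

For that to happen, something in the cap must take up protons near your working pH. You have no cytosine at all, and thymine stays neutral at pH 7. Dividing the material would only cost you sensitivity.

Use one tube. Measure the total Hoogsteen imino area and divide it by four times the average area of a resolved single proton.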